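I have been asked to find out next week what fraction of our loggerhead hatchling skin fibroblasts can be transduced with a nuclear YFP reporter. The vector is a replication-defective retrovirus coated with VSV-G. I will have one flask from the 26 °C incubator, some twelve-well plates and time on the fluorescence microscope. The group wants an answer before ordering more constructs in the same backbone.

I have two temperatures to choose, although the request mentions just one. Growth stays at 26 °C. If I let the infection default to that as well, I will get few yellow nuclei even with a healthy vector stock, and we might abandon the backbone for no good reason. These cells transduce far better at 37 °C, where about a third become positive.

Should I spend part of my only flask confirming that? No. I would compare temperatures for an unfamiliar species, but this is precisely the cell type and vector class for which the benefit is known. The notion that integrase is sluggish in the cold is only a guess, and my plan doesn't rely on it.

On Monday I'll seed two plates lightly, so that the cells are still dividing when they meet the vector. Plate A gets three reporter wells and three mock wells. Plate B gets three mock wells.

On Tuesday, at four in the afternoon, I'll add vector to the reporter wells under biosafety level 2 conditions. Plate A goes to 37 °C, and plate B remains at 26 °C.

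On Wednesday at ten I'll change all the medium and return A to the turtle incubator. That makes 18 hours, and anything from 12 to 20 is acceptable. I won't leave it warm to hurry expression along, since prolonged heat is a different demand on the cells.

Over the following days I'll watch the mock wells. If those on A lag behind those on B, that is a cost of warming, as neither set has seen vector. I want that recorded beside the efficiency.

The next Wednesday I'll pick fields without looking at the YFP channel, set the background from the mocks and divide live YFP-positive cells by all live cells. I'll report that fraction with both temperatures stated, and we will base the order on it.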